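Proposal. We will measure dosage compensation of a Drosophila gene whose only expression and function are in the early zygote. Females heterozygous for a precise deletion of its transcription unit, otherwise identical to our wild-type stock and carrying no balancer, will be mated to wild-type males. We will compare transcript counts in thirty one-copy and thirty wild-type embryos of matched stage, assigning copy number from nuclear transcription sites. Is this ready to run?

Review. One might fear mixing in two-copy siblings, but the transcription sites sort those out. The subtler issue is that the manipulation touches mother as well as embryo, and a treatment with two effects tends to be read as having one. Washing lipids out of brain tissue also swells it, for instance, which probably inflates their apparent share of MRI contrast. Likewise, mothers with a multigene deficiency can boost zygotic snail expression and exaggerate compensation, probably because other missing genes or the balancer affect their eggs.

Here neither is present. No neighbouring genes are lost, and the one deleted gene does nothing in making an egg. The routine design is appropriate. Run it as proposed, divide the one-copy mean by the wild-type mean, and report that ratio with a bootstrap interval.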